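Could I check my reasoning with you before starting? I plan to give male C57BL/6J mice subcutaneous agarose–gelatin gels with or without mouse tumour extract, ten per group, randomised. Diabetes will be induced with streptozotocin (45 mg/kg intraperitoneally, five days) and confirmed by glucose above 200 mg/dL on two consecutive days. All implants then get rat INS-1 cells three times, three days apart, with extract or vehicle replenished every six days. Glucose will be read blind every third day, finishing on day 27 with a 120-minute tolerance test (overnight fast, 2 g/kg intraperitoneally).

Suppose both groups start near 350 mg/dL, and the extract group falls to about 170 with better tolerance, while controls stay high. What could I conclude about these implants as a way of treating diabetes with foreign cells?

I start by asking whose insulin would be lowering the glucose. Low-dose streptozotocin leaves some mouse beta cells, so recovery is possible. However, both groups are randomised, start equally diabetic and receive the same gel and cells, so spontaneous recovery should appear in both. Controls that stay high argue against it.

Would that error really cancel, though? This regimen injures islets partly through inflammation, which escaped extract might dampen, and a working graft could relieve glucose stress on surviving beta cells. The second route still requires a working graft. The first would need a subcutaneous extract to reverse established diabetes and halve glucose within four weeks. That seems much less likely than its protecting the insulin-secreting cells right beside it. Extract could also lower glucose by reducing appetite, but a fall this large should come with obvious weight loss or illness.

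The other thing I weigh is that INS-1 is a proliferating insulinoma line. Sheltered cells may keep expanding, so 170 mg/dL could be a point on the way to hypoglycaemia. That wouldn't undermine the comparison at day 27, but it does limit claims about lasting, safe control, and I would watch for low glucose during the overnight fast.

With that result in otherwise healthy mice, you could reasonably conclude that extract-containing implants let foreign insulin-producing cells improve glucose control over about four weeks, with continued replenishment and without conventional immunosuppressive drugs. Better graft survival is the likeliest explanation, and your design is sound for that proof of principle. I would collect the implants and pancreases for insulin and immune-cell staining, expecting surviving graft mainly in the extract group and depleted islets in both. Claiming a usable treatment would then need longer follow-up with non-tumour cells such as islets, ideally showing that diabetes returns when the implant is removed.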